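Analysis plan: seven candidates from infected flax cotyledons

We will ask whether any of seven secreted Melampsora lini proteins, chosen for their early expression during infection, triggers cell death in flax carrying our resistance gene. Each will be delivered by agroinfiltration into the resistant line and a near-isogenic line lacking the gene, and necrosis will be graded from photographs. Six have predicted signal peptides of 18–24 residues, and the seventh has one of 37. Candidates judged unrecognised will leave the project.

The call for each candidate will rest on at least two constructs, the full-length protein and the predicted mature form. Screening only mature forms would risk discarding the right gene, because a genuine rust effector can lose most or all of its cell death activity in flax when its predicted signal peptide is deleted. Full length cannot serve alone either, since another effector can respond only after that deletion.

The seventh prediction exceeds the usual 15–30 residues and may cut into the functional protein. That candidate will therefore also be tested with deletions of 20, 26 and 32 residues and at a second predictor's boundary. All inserts will share one 35S vector and retain their stop codons, and every truncation will receive an in-frame start codon.

Leaves will be graded after 8–10 days. Scores will be reported by construct, without averaging across a candidate's forms. We will advance a candidate if any form causes necrosis specifically in the resistant line, and drop it only if all its forms fail to do so.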